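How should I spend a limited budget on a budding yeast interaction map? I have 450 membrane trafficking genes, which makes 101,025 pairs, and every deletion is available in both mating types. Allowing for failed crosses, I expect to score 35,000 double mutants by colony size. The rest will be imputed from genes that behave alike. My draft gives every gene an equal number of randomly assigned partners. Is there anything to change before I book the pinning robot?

Best answer: Yes, give all the genes the same partners. Similarity can only be judged over partners that two genes share. With N genes and measured fraction f, scattering provides about Nf², here 54, and equalizing the counts does not raise that average. This is the likely reason a complete reference panel can win at 50% coverage or less, although scattering is preferable from about 60%.

Reserve 1,000 measurements, then find the largest m for which m(N − m) + m(m − 1)/2 fits the remainder. You get 83 genes, costing 33,864 pairs. Draw them at random and cross each with all 449 others. Impute using neighbors ranked by Euclidean distance, adjusted for the number of shared partners.

Spend the reserve on random pairs between nonpanel genes. Keep those scores out of all distances and features, and correlate them with your predictions. Genes unlike any panel member may fare badly.

The crossover is approximate and experience differs among labs, so repeatedly mask a similar dense map to 35% coverage under both layouts if you can get one.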